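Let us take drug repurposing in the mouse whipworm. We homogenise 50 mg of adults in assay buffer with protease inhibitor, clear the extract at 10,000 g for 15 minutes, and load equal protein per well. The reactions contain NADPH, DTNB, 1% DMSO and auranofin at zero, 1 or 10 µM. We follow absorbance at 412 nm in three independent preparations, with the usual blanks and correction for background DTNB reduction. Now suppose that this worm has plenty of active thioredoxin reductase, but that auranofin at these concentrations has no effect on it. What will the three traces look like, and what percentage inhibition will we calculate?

Let's start with what makes the colour. Each NADPH used to reduce DTNB gives two TNB, with an extinction coefficient of about 14,000 per molar per centimetre. Our 50 mg of worms should yield roughly 2 mg of soluble protein, enough for tens of micrograms per well. If that consumes an illustrative 2 µM NADPH per minute, we gain about 0.03 absorbance units per minute over a half-centimetre path.

Could something run out? With a typical 200 µM NADPH and millimolar DTNB, ten minutes uses only a tenth of the NADPH. A much livelier extract would bend the traces, but all three would bend together, and we would dilute it and take initial slopes.

Could auranofin change some other source of colour? Extract thiols react with DTNB in an early burst, which our background correction removes. Glutathione reductase could add a sustained rate by recycling residual glutathione, but we have diluted that glutathione to roughly micromolar levels, and the enzyme is generally far less sensitive to auranofin than selenium-containing thioredoxin reductases. Even if it supplied a tenth of the rate and lost a fifth of its activity, we would see just 2% inhibition.

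So we expect three essentially superimposed traces, rising well above the blanks and linear at first. Taking inhibition as 100 × (1 − corrected drug slope/corrected DMSO slope), we calculate about 0% at both 1 and 10 µM, with small scatter on either side.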